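A pharmacologist would naturally expect heart injury markers to be highest when a dosed mouse looks sickest. I read that they can peak days before illness and be normal when it arrives, probably because leakage wanes and the blood clears quickly.

Embryologists likewise miss the early spread of Fgf8 protein from implanted beads. Without the tissue's heparan sulphate, the beads become depleted, possibly through quicker release or breakdown, and the gradient nearly vanishes within hours. Both signals seem to need continuing input.

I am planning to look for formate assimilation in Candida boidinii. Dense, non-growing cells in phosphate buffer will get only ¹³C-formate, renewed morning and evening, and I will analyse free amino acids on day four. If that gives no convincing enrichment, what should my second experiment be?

My signal needs continuing input as well. Should assimilation fade like the leak or the bead, turnover would strip out the label, and I might wrongly record none incorporated. Simply renewing the source may not help. Resting Komagataella phaffii on formate alone loses label by 72 hours despite refeeding, methionine excepted, probably through starvation and dilution by unlabelled biomass carbon.

Whether Candida does so needs testing. I will move the main harvest to about 24 hours, or earlier if formate assays at each feed show consumption falling sharply. Samples at 2 and 96 hours will bracket it, all with unlabelled controls. A transient should appear as early enrichment that shrinks by day four.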